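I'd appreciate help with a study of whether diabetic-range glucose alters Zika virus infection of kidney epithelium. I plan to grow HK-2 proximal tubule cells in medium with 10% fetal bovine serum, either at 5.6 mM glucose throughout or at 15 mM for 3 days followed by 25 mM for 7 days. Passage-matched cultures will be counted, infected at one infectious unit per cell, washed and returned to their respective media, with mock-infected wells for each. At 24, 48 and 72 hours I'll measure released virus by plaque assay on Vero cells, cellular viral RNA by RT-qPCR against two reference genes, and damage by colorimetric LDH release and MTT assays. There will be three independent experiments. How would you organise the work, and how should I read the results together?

Ten days of high glucose could injure the cells before they meet the virus. To explain a severalfold change in yield, however, the injury would have to be substantial, and 25 mM is an ordinary culture concentration at which modest stress is likelier than extensive death. Counting viable cells at infection and including mocks in each medium should reveal and largely account for it. The added osmolarity, about 6% introduced in steps, is also unlikely to dominate.

Glucose also supplies the reducing power that converts MTT to formazan, so the signal per cell may differ between media. Normalising to each medium's own mock removes a steady difference. It would be less reliable if dense cultures exhausted their 5.6 mM glucose by 72 hours, which generous medium volumes and a glucose reading on spent medium can guard against.

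Serum contributes its own LDH, and any phenol red adds absorbance. These can obscure slight damage, but they are shared by both groups and should not create a difference once matching cell-free blanks are subtracted.

The plan is therefore workable. Condition both groups in parallel, seed for equal density at infection, and use separate wells for each harvest, with a separate MTT plate. Keep a post-wash sample to measure residual inoculum. At each time, freeze clarified supernatant for plaques, assay LDH fresh, extract cellular RNA and count a companion well. Confirm that both reference genes are stable, scale LDH to detergent-lysed wells from the same condition, and compare both damage assays with their own mocks.

Viral RNA and titre moving together per cell indicate altered infection or replication, whereas titre changing alone points to assembly, release or particle infectivity. More LDH and less MTT signal at similar viral loads suggest greater vulnerability to infection, while an MTT change alone is probably metabolic or proliferative. A late fall in titre with rising LDH suggests loss of producing cells. Any effect can then be tested against matched mannitol before being attributed specifically to glucose metabolism.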